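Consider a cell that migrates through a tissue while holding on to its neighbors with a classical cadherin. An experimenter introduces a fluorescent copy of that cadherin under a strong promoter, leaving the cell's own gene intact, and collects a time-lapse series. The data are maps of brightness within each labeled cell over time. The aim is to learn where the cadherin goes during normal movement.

Every labeled molecule is an addition to the native pool, so the movie shows normal movement only if those additions do little.

Each intact copy makes two connections. Its ectodomain grips neighboring cells, and its tail binds catenins. An excess of such copies can arrest migration. Removing only the grip leaves tails that probably draw catenins away from working cadherin. That is the layout of a dominant negative, which can immobilize a cell that still looks healthy. Both connections must therefore go.

The label still needs a way to find native cadherin, and weak sideways pairing within the membrane supplies one. Hence, retain the signal peptide, prodomain and first extracellular repeat, EC1. Remove EC2–EC4. Retain EC5, the transmembrane segment and the adjacent charged residues, and put the fluorescent protein in place of the remaining tail.

This reasoning has direct support in only one cell type, so test its predictions. Bright cells should migrate like unlabeled ones, and the reporter should colocalize and co-immunoprecipitate with full-length cadherin. It also follows that the reporter cannot work without endogenous cadherin.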